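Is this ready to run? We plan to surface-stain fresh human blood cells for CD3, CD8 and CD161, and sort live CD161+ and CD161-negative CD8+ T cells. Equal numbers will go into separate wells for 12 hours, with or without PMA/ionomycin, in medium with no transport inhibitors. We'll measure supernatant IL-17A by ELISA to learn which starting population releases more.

You are comparing marker-defined groups under a harsh stimulus, so I checked whether the most affected cells could drop out of their group's tally. Something like that happens when stimulated macrophages burst and stop contributing to a well's fluorescence, understating their response. With T cells, PMA/ionomycin lowers surface CD161, apparently by internalization, and staining the surface afterwards assigns positive responders to the negative group.

That error requires the marker to be read after stimulation, and your plan has no such step. You read CD161 on resting cells, and from then on the well records their identity. A cell that later loses its surface CD161 still secretes into the correct supernatant.

Go ahead as written. Sort on the ordinary surface stain, stimulate, and compare IL-17A between the two populations within each donor.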